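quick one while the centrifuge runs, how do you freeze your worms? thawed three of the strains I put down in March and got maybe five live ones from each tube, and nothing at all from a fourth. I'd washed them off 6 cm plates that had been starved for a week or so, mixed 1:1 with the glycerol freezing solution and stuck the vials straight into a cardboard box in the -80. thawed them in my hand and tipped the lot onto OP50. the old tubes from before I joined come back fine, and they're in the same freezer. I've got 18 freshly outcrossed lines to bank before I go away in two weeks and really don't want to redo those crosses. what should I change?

Your plates were most likely starved too long. Freshly starved L1s and L2s survive freezing best, and after a week you have few healthy ones left. Use two or three 6 cm plates per line that cleared their food within the last day and are covered in L1s.

The other likely problem is cooling too fast in cardboard. Wash the worms off in S buffer or M9, mix well with an equal volume of 30% glycerol freezing solution (15% final), and put 1 ml in each of four or five vials. Leave them at -80 overnight in a closed styrofoam rack or a Mr. Frosty before boxing. Make fresh solution if yours is of doubtful age. Your thawing is fine, as the old tubes show.

Chunk all 18 lines today so they starve in about five days. Thaw one vial of each a day or two after freezing, and look for dozens of crawling worms the next day. That leaves just enough time for a second round if you keep spare plates going. For any that fail, try a trehalose and DMSO freezing solution.

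Before you leave, put Parafilmed plates of every line at 15°C. They'll be recoverable for a couple of months, so the crosses are safe either way. Refreeze the March strains from your survivors too.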